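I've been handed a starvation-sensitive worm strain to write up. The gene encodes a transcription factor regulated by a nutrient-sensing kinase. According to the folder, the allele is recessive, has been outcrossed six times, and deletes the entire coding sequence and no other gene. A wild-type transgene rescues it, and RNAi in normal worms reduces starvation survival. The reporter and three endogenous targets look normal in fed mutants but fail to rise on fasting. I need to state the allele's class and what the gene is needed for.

Can I trust rescue and matching RNAi here? They mislead when a missense protein is still present and stuck repressing, which I would test by knocking it down in the mutant. But this allele removes the whole coding sequence. There is no protein to get stuck and nothing to knock down, so the ordinary reading holds. The fed and fasted measurements already come from a null, and rescue ties the defect to this gene. I'll write that it is a loss-of-function allele and that the factor is required for inducing these targets and for normal starvation survival.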